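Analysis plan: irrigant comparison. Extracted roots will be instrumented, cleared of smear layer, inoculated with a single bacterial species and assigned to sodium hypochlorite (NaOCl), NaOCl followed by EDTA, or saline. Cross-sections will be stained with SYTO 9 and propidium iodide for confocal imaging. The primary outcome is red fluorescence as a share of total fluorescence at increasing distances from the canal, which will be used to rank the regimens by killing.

NaOCl will be excluded from specimen preparation, which will use saline, sonically activated 17% EDTA and an ultrapure water rinse. NaOCl, particularly with EDTA, can make bacteria-free dentin stain red in a gradient resembling killing, so red/total fluorescence may overstate the effect of both NaOCl regimens. The saline arm lacks this damage and cannot correct for it. Because the evidence is mainly qualitative, uninfected roots will receive each full regimen and be imaged at identical settings, depths and root levels. If their background is indistinguishable from bacterial signal, culture will decide the ranking.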